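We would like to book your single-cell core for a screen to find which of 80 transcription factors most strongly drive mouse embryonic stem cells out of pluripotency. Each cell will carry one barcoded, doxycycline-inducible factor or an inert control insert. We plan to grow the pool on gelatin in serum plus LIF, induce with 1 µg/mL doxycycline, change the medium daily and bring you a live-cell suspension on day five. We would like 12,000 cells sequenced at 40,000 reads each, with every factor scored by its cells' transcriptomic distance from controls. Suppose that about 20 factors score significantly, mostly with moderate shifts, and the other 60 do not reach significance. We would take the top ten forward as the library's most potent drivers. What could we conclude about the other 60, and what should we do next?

The tempting reading is that the other 60 factors are weak or inactive. However, a factor can miss significance either because its cells resemble controls or because few of its cells reach the sequencer.

Read depth is unlikely to be limiting, since 40,000 reads readily reveals loss of pluripotency. Inert inserts control for doxycycline. An even pool would give a little under 150 cells per factor (12,000 divided by 80, less the controls), enough for large shifts. Serum and LIF may restrain some factors, but that defines the conditions of the test.

Even representation on day five is much less secure. Undifferentiated cells divide rapidly, whereas cells driven hard out of pluripotency may slow, die or detach from gelatin. Daily medium changes discard floating cells, and preparing a live suspension selects again. With illustrative doubling times of 15 and 40 hours, 120 hours allows eight doublings versus three, a 32-fold disadvantage that turns 150 cells into about five. Those survivors may also be the ones that expressed the factor poorly and so resemble controls.

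The strongest drivers could therefore be among the 60, while the significant 20 could be those mild enough to persist. Mostly moderate shifts fit that possibility, without proving it. Only factors with plentiful cells and demonstrable induction could be called weak under these conditions, and the top ten would be the strongest among surviving cells.

The next step, before choosing ten, is to compare each barcode's abundance on day five with that in the uninduced pool, using inexpensive bulk sequencing. Depleted factors should then be profiled at about 24 to 48 hours, alongside the apparent leaders, to distinguish differentiation from simple toxicity. Ideally, both collections should be built into the booking now. Some depletion is very likely, and there is a substantial, though unproven, chance that it would change the top ten.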